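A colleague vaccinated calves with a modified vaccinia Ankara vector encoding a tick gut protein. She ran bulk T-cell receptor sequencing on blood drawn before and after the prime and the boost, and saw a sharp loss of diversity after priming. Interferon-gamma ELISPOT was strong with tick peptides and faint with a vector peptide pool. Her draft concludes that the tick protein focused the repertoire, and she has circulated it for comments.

Add calves that receive empty vector, and sequence them before and after each injection. Production, dose, route and schedule must all match. The conclusion depends on this group, because the preparation alone can narrow a repertoire about as much as the vaccine does. Faint vector wells cannot exclude that, since they report one cytokine against selected peptides, whereas diversity responds to every expanding clone.

The revised analysis should then proceed as follows.

1. Downsample all libraries to one depth and compute D = exp(−Σ p ln p), where p is clonotype frequency. Compare each calf's log10(D_after/D_before) between groups, crediting only the excess to the tick protein. Equal declines would not mean vaccination failed.

2. Sum frequencies in bins divided at 0.01%, 0.1% and 1%. The top bin may distinguish the groups better than diversity, but weigh any gap against calf-to-calf variation.

3. Seek V and J biases and shared clonotypes that recur only in vaccinated calves, expecting little sequence overlap. As a rough bystander check, see whether clonotypes present in every baseline sample hold steady.

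4. Verify candidates by sequencing peptide–MHC multimer-sorted cells, where bulk trends may not reappear.

5. Restimulate cells with the whole vector preparation to catch responses the peptide pool missed. This cannot substitute for sequencing the controls.

Support for this approach comes from a small amount of mouse work on another vector, so the size of the effect in cattle needs measuring. Buffer-only calves would also reveal what handling and time contribute.

If no controls can be added, the draft should say: "Diversity declined after vaccination, but we cannot distinguish the contribution of the tick protein from that of the vector preparation." The ELISPOT can stand separately as evidence that the calves responded to the protein.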